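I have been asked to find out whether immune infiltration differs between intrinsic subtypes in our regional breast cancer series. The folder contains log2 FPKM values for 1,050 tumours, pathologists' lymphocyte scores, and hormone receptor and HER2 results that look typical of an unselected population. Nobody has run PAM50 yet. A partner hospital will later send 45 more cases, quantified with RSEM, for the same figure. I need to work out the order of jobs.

Ordinarily I would centre on gene medians from a random, 60% ER-positive subset, but then the groups in my figure would depend on the draw. Plenty of tumours sit almost midway between two centroids. Even with several hundred in the subset, I should expect about 5% to change label on a rerun, which here means around fifty lymphocyte scores changing columns.

First, I will confirm that the whole series was normalised uniformly. The receptor mix already looks suitable.

Second, I will get rough labels for everyone from a conventional median reference. A draw of 200, including 120 ER-positive cases, comfortably exceeds the minimum of 50–100.

Third, I will go back to all 1,050 tumours and take each gene's mean log2 value within each rough subtype.

Fourth comes the essential move: reference = sum of those subtype means / number of subtypes, gene by gene. Luminal A gets one vote like the rest, however numerous it is. A few borderline cases swapping groups will hardly shift these means, so little of the original draw survives. If Normal-like is rare or disappears in some runs, I will average the other four throughout.

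Fifth, I will subtract this reference from the untouched log2 values and call subtypes by highest Spearman correlation.

Sixth, I will redo the entire sequence from ten random subsets and count disagreements between each pair of runs, hoping for about 1%. Small standard errors on the medians would not tell me this. Persistent switchers and close calls get flagged.

Only then will I compare lymphocyte scores, with and without the flagged cases, remembering that a steady label can still be biologically wrong.

Finally, I will save the reference. The partner's 45 cases must be reprocessed to match our quantification and normalisation before I apply it, because mixing RSEM and FPKM could alter more calls than the random draw did.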